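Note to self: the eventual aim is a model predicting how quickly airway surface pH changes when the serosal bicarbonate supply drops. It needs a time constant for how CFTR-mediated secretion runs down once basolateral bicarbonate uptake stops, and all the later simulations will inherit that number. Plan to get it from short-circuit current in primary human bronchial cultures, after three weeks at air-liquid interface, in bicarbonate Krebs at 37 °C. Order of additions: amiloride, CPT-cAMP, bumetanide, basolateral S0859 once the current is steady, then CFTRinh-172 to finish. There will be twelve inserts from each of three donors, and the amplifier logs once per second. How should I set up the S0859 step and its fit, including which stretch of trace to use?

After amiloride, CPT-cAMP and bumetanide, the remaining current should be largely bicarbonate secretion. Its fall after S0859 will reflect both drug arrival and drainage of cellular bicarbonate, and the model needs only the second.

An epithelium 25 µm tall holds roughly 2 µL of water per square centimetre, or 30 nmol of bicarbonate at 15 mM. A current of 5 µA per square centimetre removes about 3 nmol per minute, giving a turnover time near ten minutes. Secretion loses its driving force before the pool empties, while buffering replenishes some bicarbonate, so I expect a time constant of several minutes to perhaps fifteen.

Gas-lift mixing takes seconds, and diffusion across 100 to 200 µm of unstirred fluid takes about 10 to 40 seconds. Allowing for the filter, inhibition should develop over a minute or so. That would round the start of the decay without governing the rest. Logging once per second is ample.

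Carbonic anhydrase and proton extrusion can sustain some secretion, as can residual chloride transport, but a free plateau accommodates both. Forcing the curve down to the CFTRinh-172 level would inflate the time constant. But is every change after the addition a change in CFTR current? S0859 is imperfectly selective, and with only a few microamps to lose, a small response from another channel could reshape the curve.

No pool or diffusion calculation can predict that response. It is an empirical feature of human bronchial recordings that S0859 tends to raise the current briefly before lowering it, and the rise persists with CFTR inhibited. Calcium-activated chloride channels are a tentative explanation. Its length is not established and preparations vary, so my estimate of drug arrival cannot set the start of the fit. A recording with CFTR blocked can.

I would reserve three inserts per donor for the same sequence with CFTRinh-172 given beforehand, and note when the S0859 transient has fully subsided. For the other nine, record five steady minutes, add S0859 and continue to a plateau. Fit each from that measured time until just before CFTRinh-172, and summarise by donor. One refit with a later start should leave the constant unchanged. If the transient covers most of the fall, the simulations should get no constant from these traces. I am moderately confident of obtaining one, and would label it apparent because drug access contributes.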